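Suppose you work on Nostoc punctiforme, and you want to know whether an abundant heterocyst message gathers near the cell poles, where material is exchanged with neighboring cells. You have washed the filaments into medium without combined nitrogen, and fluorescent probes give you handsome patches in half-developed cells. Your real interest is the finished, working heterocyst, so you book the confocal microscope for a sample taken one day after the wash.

A heterocyst's ability to be labeled can disappear and then come back. In Anabaena, expect good labeling to about 20 hours, a blank around 24, and signal in mature cells around 48. Your booking could land right in the gap. Probably the fresh envelope resists permeabilization and loosens with age. That is an inference from one strain and protocol, so you must map the timing in Nostoc.

Collect at 8–20 hours, near 24 and near 48, with pilot samples in between. Above all, carry on after a blank slide.

Your message should ideally be at least 1,000 bases long. Cover it with 40–48 TAMRA probes, each 20 nucleotides. Fix with formaldehyde, and before hybridizing, give the filaments 70% ethanol for an hour at room temperature, 3–5 hours at 4°C, and a final hour at room temperature. Excite at 561 nm, recording probe at 565–580 nm and pigment at 660–700 nm.

Now, when a cell glows on day two, you will want to call it a youngster. Let its anatomy decide. Faded pigment marks a proheterocyst, and faded pigment with a thick envelope in brightfield marks a mature cell. Count the share labeled in each class at every harvest.

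For background in vegetative cells, take k as the probe-to-pigment ratio in unprobed cells, and calculate probe − k × pigment. That ratio shifts unpredictably in heterocysts, so compare those with unprobed heterocysts of matching stage, and regard brightness as semiquantitative.

Confirm specificity with a mutant missing the probed region, since a downstream insertion can leave the signal intact. Wherever cells are dim, try a ribosomal RNA probe for access and assay the message another way. Finally, when you report on the poles, remember that the cells you can see may be only the older heterocysts.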